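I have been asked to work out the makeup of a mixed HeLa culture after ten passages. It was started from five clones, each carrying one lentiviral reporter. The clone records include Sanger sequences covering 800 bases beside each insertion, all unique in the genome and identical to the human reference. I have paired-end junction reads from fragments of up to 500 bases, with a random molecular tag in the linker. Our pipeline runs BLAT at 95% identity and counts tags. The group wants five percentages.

My first question is whether the identity filter could lose a clone. All reads from one integration share a flank, so if that flank disagrees with the reference, they can fail together. Even a dominant clone can disappear, and the others then look larger. With uncharacterized sites, I would use BWA-MEM without a whole-read cutoff, filter on junction integrity and mapping quality, and test the settings on known clones.

Here, though, all five flanks match the reference over a longer stretch than any fragment covers. Ordinary sequencing errors will cost me scattered reads, but there is no shared mismatch to remove a whole clone. I will run the pipeline as it stands.

First, I will check the linker, reject reads with a faulty fixed anchor, and save each unique molecular identifier (UMI) before trimming off the linker and vector.

Second, I will align the pairs with BLAT at 95% identity. I will require the first three genomic bases after the vector to match exactly, with at least 60 bases aligned. Ambiguous hits will be reported separately from the clone fractions.

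Third, I will merge positions within about seven bases, confirm that a slightly wider window leaves the site count stable, and match the sites to the five recorded positions.

Fourth, I will divide each site's distinct UMIs by the sum over all sites. Each clone has one insertion, so multiplying by 100 gives its percentage of the culture.

Finally, I will list read and shear-length fractions alongside. If one clone has taken over, its length fraction may be low, because large clones run out of distinct lengths. That would not affect my answer, which rests on the tags.

The five percentages can go to the group without any change of aligner.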